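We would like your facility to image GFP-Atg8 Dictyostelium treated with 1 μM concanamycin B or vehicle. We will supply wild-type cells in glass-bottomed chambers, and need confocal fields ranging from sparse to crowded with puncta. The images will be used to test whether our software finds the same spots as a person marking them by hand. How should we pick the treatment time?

Thank you for the request. A blocker that disturbs several processes can mislead when its whole effect is ascribed to one. BAPTA-AM, a calcium chelator, can exaggerate calcium's specific role in removing mitochondria by stalling cellular degradation generally. In flux measurements, long concanamycin treatments probably bring in changes unrelated to autophagy, so an autophagy-null strain is used to set the time limit.

Some of your spots may well have such an origin. But the software and the person will examine identical images, and their agreement does not depend on which pathway made a spot.

Simply choose by appearance in wild type. Try one, two and three hours, keep whichever times give intact cells and the crowding you need, and use vehicle wells for sparse fields.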